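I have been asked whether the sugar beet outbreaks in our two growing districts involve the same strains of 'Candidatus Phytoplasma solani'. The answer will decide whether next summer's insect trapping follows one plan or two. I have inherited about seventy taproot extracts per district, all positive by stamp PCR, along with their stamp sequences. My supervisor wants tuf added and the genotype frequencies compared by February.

My comparison depends on which roots get typed. Nested Tuf1f/Tuf1r and fTufAy/rTufAy could leave almost half blank, and I cannot assume those losses would be random. A difference between districts might merely reflect what amplified.

I will therefore order a second primer system now. Wherever the 940 bp band is faint or missing, I will return to the extract and run fusAF1/tufBR1, followed by semi-nested fusAF2/tufBR1. That should fill most gaps. The evidence is geographically narrow, so I will tally recovery by system and district.

The districts could also look falsely alike if I used only HpaII, which lumps tuf-d with tuf-b. Every product gets two separate digests, HpaII at 37°C and TaiI at 65°C. I will read them on 8% polyacrylamide against tuf-a, tuf-b and tuf-d references amplified the same way.

Before calculating frequencies, I will sequence each combined genotype and a few random roots per locality, and recheck any tuf-d paired with a stamp genotype other than STOL. Roots that fail both systems stay in my table as partial genotypes.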